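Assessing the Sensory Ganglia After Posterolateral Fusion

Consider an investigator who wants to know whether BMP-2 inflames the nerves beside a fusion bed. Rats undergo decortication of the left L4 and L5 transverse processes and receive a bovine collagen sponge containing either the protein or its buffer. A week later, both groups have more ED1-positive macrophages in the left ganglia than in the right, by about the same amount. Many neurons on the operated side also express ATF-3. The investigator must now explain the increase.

Surgical nerve injury seems the natural explanation, but the groups share an implant as well as an operation. Macrophages clear absorbable collagen, and a buffer-soaked sponge can increase their numbers in ganglia and nerves that it probably does not contact. ATF-3 does not distinguish these causes. Surgery by itself can induce it equally strongly while drawing in fewer macrophages.

The essential remedy is a third group that undergoes the same exposure and decortication but receives no sponge. The opposite ganglion supplies a baseline and cannot serve this purpose. For each outcome, calculate three differences:

- The surgical effect is surgery alone minus baseline.
- The implant effect is buffer sponge minus surgery alone.
- The added drug effect is BMP-2 sponge minus buffer sponge.

Interpret ATF-3 and macrophages independently. If the sponge leaves ATF-3 unchanged but raises the cell count, operative injury is an incomplete explanation.

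Collect tissue near days 1, 3 and 7 to catch, respectively, early injury, drug-related inflammatory transcription and macrophage accumulation. Count ED1-positive cells per unit area in both ganglion and spinal nerve, since bulk CD68 mRNA can blur a difference that counting reveals. Before describing the cells as harmful, compare their arrival with pain behavior and inflammatory gene expression. Cells that appear as pain fades, without an inflammatory signature, may be engaged in resorption or repair.

When the third group cannot be added, report that macrophages rose in both implanted groups with no detectable addition from BMP-2. Identify the buffer-soaked sponge as a likely contributor that the design cannot distinguish from surgery.

The supporting evidence is narrow, so estimate the effect for the product in use. It may not apply to implants enclosed in the disc space. Separating collagen from its acidic buffer requires a saline-soaked sponge, and testing a drug–carrier interaction requires drug without carrier.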